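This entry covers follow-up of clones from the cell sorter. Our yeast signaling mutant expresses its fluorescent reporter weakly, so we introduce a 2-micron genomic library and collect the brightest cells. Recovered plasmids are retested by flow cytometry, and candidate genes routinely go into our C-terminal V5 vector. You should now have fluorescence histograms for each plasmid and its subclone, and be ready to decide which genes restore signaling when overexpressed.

1. Sequence from the backbone into each end of the insert, and translate any candidate reading frame that crosses a boundary. A gene missing its stop codon acquires vector-encoded residues and counts as a mutant allele, however little is missing.

2. Always build a complete, tag-free copy with its native promoter and 3′ UTR in the library backbone. This step matters most, because V5 can disturb the protein's end just as a vector tail does. Two bright populations can thus implicate a gene whose normal product has no effect.

3. Run that copy, the sorted plasmid, the V5 clone, and empty vector together in one medium, since conditions affect suppression. Score the gene as a dosage suppressor only if the tag-free copy gives a comparable shift.

4. If it stays dim, compare a remade library variant with the V5 version, using identical flanking DNA. A shift with both indicates that different changes to the terminus suffice.

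5. Enter the exact active allele in the plasmid database. We have no reliable frequency for this artifact, so one clone's outcome cannot clear another.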